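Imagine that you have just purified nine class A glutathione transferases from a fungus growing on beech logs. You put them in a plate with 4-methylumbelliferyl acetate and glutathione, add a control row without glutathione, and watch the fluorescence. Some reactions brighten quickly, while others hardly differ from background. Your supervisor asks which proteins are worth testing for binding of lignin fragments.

That light comes from cleaved ester, and several things do the cleaving. Water does a little, glutathione does some, and these enzymes can do it slowly with no glutathione at all. Give them glutathione and some accelerate, even by hundreds of times, while others disappear from view. Probably the ester sits in a pocket overlapping the glutathione site. So your control row may contain the only evidence of your most useful proteins.

Set it up as two experiments, one with no glutathione and one with 5 mM, each with its own enzyme-free blank. Use 200 µL of 30 mM Tris-HCl at pH 8.0, with 200 µM ester and 2 µM enzyme. Yes, micromolar! One unaided turnover can take half an hour. Excite at 355 nm, collect at 460 nm, and read once a minute for sixty minutes. If the initial slope clearly outruns its own blank in either experiment, keep that enzyme.

Now be suspicious. Could it be a host esterase? Assay a mock purification. Is it really turning over? Look for more product than protein. Is suppression just a higher blank swallowing a weak signal? Titrate the glutathione. Then run 10 to 800 µM ester both ways and fit kcat and Km, because both can rise and leave one particular rate unchanged.

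For binding, use the reaction without glutathione. Take the substrate, S, up to 500 µM and your lignin fragment, I, up to 10 mM. Ask whether the competitive equation, v = Vmax·S/[Km(1 + I/Ki) + S], fits better than the noncompetitive one, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Aromatics can quench, so add them to product standards too.

Remember that this picture rests on kinetics from very few species. If glutathione fails to compete with your ester, you may be watching another site. Try displacing 8-anilino-1-naphthalenesulfonate from 3 µM protein, exciting at 385 nm and reading at 475 nm, once you have shown that glutathione displaces it. Sometimes neither probe will serve.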